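Marble burying screens for drugs that reduce anxiety-like behaviour in mice. An ordinary mouse buries about half the marbles, leaving room for a decrease, but a mother with her pups buries almost none, so even an effective drug looks inactive. A baseline borrowed across reproductive states can change what a result means.

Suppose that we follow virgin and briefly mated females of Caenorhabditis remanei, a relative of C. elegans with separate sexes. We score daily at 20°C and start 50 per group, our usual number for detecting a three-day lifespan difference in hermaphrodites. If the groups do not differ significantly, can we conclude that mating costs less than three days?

Not yet. Hermaphrodites, like the ordinary mice, supply the expectation: over 90% die of old age. Among spermless C. elegans females, only 40–45% may do so. Over half of virgins can rupture at the vulva, while brief mating replaces that loss with internal hatching. If C. remanei behaves similarly, about 20 deaths per group remain, and a real cost could be missed.

This is only a suspicion, as laboratories disagree even about C. elegans. Check by tabulating exclusions by cause and group, then repeat the comparison counting rupture and hatching as deaths. Size the next experiment from lifelong retention. At 40%, obtaining 45 age-related deaths takes about 115 females per group.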